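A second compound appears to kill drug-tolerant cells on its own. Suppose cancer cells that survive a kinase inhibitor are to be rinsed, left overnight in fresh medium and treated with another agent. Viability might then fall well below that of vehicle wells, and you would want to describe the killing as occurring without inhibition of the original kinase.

That description would claim independence from a suppression that may still be in place. ALK1903 persisters have low ALK phosphorylation a day after leaving alectinib and regain it by roughly two weeks.

Whatever your line, collect spare vehicle wells at dosing. Blot the phosphorylated and total kinase next to untreated parental cells and persisters left on inhibitor. If phosphorylation is low, blot at readout too, and write "in inhibitor-free medium, with target phosphorylation still low at dosing". If it is close to parental, write "without concurrent target inhibition".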